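A hasty reader takes more IB4-stained cells in a mixed brain culture to mean that microglia have multiplied. They may only have changed shape, because this stain shows round microglia well and branched ones poorly. The starting count was too low.

Equally, losing antithrombin binding doesn't show that cells have lost all their 3-O-sulfated sugars, since antithrombin detects only certain kinds. Both probes report a subset that gets mistaken for the whole.

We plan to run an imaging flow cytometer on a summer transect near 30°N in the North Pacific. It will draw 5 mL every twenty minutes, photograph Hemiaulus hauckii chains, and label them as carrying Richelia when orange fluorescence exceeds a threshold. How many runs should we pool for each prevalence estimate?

The label hangs on one trait, and pooling cannot restore forms that lack it. The threshold is our selective stain, so prevalence may read low, and a colour change could resemble colonisation.

In H. hauckii blooms in this region, Richelia can emit only red, like host chloroplasts, and be missed on filters despite near-universal occupancy. The cytometer has no filter membrane, but its orange threshold remains suspect. Check it before deciding on pooling.

1. In each water mass, net hosts gently and count them alive on glass.
2. Crush them slightly and disperse the contents.
3. With red-passing optics, score trichomes bearing terminal heterocysts, whatever their colour.
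4. If the cytometer agrees, pool runs to reach the precision needed.
5. Otherwise, take prevalence from the slides, and multiply heterocysts per host by quantitative host counts for abundance.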